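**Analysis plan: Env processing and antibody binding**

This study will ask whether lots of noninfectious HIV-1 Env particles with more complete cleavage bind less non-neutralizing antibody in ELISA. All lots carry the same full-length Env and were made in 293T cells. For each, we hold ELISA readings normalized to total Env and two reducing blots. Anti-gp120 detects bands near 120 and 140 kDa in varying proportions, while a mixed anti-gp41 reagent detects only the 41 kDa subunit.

Uncleaved gp160 can appear near 140 kDa and escape an anti-gp41 mixture that readily stains the free subunit. We will therefore provisionally classify the upper band as precursor, since scoring it as gp120 would make every lot look fully cleaved.

Because this behavior is sparsely documented, validation will precede modeling. The primary check will be blotting with 2F5 (2 µg/ml), directed at the membrane-proximal external region, following epitope confirmation. Controls will be Env-free particles and quantity-matched gp160. Any specific staining exclusive to the upper band will count as support. Blanks will be disregarded if control gp160 is undetected.

Secondary evidence will comprise anti-gp120 products near 60 and 90 kDa following complete PNGase F digestion, and an upper-band preference on GNA lectin blots.

If precursor is supported, we will regress ELISA binding on lower/(lower + upper), derived solely from unsaturated, background-subtracted anti-gp120 intensities. Shedding, transfer and antibody binding will be acknowledged as sources of error. If identity remains unresolved, the regression will be labeled exploratory and no lot will be called predominantly cleaved.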